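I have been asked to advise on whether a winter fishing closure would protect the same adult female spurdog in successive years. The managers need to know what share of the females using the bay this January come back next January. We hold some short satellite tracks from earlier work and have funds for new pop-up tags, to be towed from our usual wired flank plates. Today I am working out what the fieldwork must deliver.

My estimate needs tags that are still attached next January. Wires set only in muscle can work out after six or seven months, hiding any later return. I will therefore mount the plates far enough forward for the front wire to cross the cartilage at the base of the first dorsal spine, with the rear wire in muscle. Dissecting a similarly sized carcass first will show me how to miss the hard spine and backbone. Support for this anchor is limited, so I will check recovered gear and recaptured fish for signs of pull-through.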